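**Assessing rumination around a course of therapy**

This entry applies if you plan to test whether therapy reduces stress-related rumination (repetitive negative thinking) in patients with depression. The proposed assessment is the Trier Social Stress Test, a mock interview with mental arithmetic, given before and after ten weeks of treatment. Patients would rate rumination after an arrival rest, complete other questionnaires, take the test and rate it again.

1. Pilot both visits without the therapy. In healthy young high ruminators, repetition cuts increases beyond measurement error from roughly 40% to almost none, relative to rest before control tasks and brain stimulation. Should patients share this pattern, it would mimic recovery.
2. Keep the resting rating and add one directly before stress, because scores can fall beforehand.
3. Compare each visit against both ratings before declaring the induction failed, since one baseline could hide a rise.
4. Unless the second response holds up, test randomized therapy and control groups once, after treatment.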